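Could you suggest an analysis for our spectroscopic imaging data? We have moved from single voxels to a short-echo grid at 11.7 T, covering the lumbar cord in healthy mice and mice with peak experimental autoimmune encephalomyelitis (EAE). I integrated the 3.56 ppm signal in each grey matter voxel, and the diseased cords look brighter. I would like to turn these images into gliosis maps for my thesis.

Start by replacing integration with a voxelwise fit whose basis, simulated for your sequence and field, includes glycine alongside myo-inositol. Their signals overlap, and in mouse lumbar grey matter glycine seems to be the larger contributor. Extend the fit to 4.2 ppm, then mask estimates whose Cramér-Rao bounds exceed about 15%. Your myo-inositol map may end up mostly blank, which would leave its change unknown. For now, caption the brightening as probably glycine, possibly with some myo-inositol. To map gliosis, stain matching sections for astrocytes and microglia.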